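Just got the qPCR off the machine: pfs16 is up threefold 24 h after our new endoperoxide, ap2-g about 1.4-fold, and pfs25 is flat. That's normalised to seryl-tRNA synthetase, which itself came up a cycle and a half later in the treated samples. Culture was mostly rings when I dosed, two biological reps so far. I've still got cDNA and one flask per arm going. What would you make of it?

My best bet is that the drug killed or delayed your asexual parasites, and I wouldn't call this induction yet. A 1.5-cycle shift in the reference is about 2.8-fold, almost exactly your pfs16 increase. That implies the raw pfs16 Ct barely moved, as you'd expect if early gametocytes persisted while asexual RNA fell. Stage mismatch could contribute too, because controls would have reached trophozoites while treated rings stalled. Also, DHA on rings can raise Pfs16 staining within that cycle without extra gametocytes developing. Whether that applies to your compound or the transcript is unknown.

Real induction remains possible, but 1.4-fold for ap2-g from two replicates is within ordinary noise, and its expression varies with stage. Flat pfs25 says little, since it mainly marks mature females and newly induced gametocytes would be far too young.

First check whether you loaded equal RNA or equal culture volumes. With equal volumes, a later reference is expected after killing. Then run the remaining cDNA with a second reference such as ubiquitin-conjugating enzyme, sbp1 for rings, and gexp02 for early sexual stages. If both references shift together, you probably have less parasite material, whereas disagreement makes the normalisation suspect. Higher relative sbp1 points to delay. A gexp02 rise would be encouraging, though selective survival could also produce it. Include no-RT controls if you have RNA left.

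The flasks are your best test. Smear both today for parasitaemia, stage and pyknotic forms, and wash out any remaining drug. Once each has reinvaded, count rings, save a pellet in TRIzol, and add 50 mM N-acetylglucosamine for five days to suppress asexuals, feeding daily. Count only clearly D-shaped or elongated gametocytes by Giemsa. Divide the resulting gametocytaemia by that flask's ring parasitaemia, and compare gametocytes per mL as well. If both rise, induction looks credible, while a higher ratio alone could still be survival.

With one flask per arm, that is a pilot. For the repeat, use three tightly synchronised cultures, sample at matched stages, and add a short trophozoite pulse, since that is where DHA most clearly increases conversion.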